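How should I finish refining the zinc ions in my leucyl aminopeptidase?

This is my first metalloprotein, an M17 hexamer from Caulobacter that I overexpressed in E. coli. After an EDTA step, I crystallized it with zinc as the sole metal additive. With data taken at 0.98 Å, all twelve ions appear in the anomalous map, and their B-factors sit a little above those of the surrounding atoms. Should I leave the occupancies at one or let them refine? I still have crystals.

Slightly high metal B-factors appear when a model puts more electrons at a site than the crystal has there. Partly occupied zinc can cause this, but so can a lighter element. Freeing the occupancy cannot distinguish them, since Mn²⁺ modeled as Zn²⁺ just goes to about 23/28, or 0.8.

Manganese deserves attention because an M17 protein can bring it from E. coli and retain it in both positions, even when you chelate and then supply only zinc. The evidence is sparse and gives no rate. Your anomalous map cannot exclude it, as both elements show up at 0.98 Å. Settle the identity before polishing the model.

First, transfer a spare crystal through metal-free stabilizing solution to reduce background, and acquire an X-ray fluorescence spectrum. Emission at 8.64 keV means zinc is somewhere in the sample, and emission at 5.90 keV means manganese is.

Second, collect at 0.98 Å and again at 1.305 Å on the very same crystal, so that you cross the zinc absorption edge at 1.283 Å. Process with Friedel mates kept distinct.

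Third, phase both anomalous difference maps from your refined model and truncate them at the same resolution.

Fourth, and above all, calculate this for every site:

R = peak height at 1.305 Å / peak height at 0.98 Å

R should be near 0.2 for zinc and 1.6 for manganese, while a shared site may land between. The datasets will differ in noise, so use visible sulfur peaks as a reference.

Fifth, read R alongside the spectrum. Iron, cobalt, nickel, and copper also give high values. Resolve any remaining ambiguity by crossing other edges, including manganese's at 1.896 Å.

Finally, refine the indicated element with its own scattering factors, targeting about 2.0–2.1 Å for Zn–O or 2.15–2.2 Å for Mn–O. Release individual occupancies where needed, and confirm that the B-factors match the coordinating atoms and no difference density remains. Describe the result as the metal in your crystal, since the native cofactor could differ.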